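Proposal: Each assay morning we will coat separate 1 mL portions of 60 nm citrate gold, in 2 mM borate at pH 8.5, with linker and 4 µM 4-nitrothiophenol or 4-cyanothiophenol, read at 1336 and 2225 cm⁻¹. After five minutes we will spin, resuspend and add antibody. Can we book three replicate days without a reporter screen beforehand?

Review: Cross-talk is no concern with bands nearly 900 cm⁻¹ apart. Your schedule does assume that particles held apart by charge will survive having their surface layer replaced. When such an exchange removes too much charge, they clump. On citrate gold, thiophenols with electron-donating methoxy, hydroxy or amino groups do this despite their polarity, and would leave you without tags on all three days.

That failure needs a reporter low on the Hammett scale, however. Nitro and cyano have σp values of 0.78 and 0.66, and both preserve the negative charge at your particle size, dose and pH. Shortlisting by strongly positive σp, then choosing by spectrum, gives exactly your pair. Book the three days and coat as written.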